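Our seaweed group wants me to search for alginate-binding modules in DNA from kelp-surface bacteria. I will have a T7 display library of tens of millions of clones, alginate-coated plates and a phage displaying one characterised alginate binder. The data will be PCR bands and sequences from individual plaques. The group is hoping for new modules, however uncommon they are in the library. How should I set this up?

Above all, I must allow at least six rounds before judging the selection. A working selection can look empty at round three or four because the binder is still too scarce to pick. That happens with a fucose-binding T7 clone on mucin, which needs six or more rounds to go from one in 10⁸ to about 10%. The pace on alginate isn't established, so I need my own check.

I'll dilute our characterised binder into insertless phage at several ratios, reaching the frequency of a single library clone. I'll pan these with my intended protocol, do plaque PCR after each round and record when the binder reaches about 10%. If it never shows, I'll revisit coating, washing and elution before using the library. A quick rise won't shorten my plan, because new modules might climb more slowly.

For the library, I can elute with alginate itself, sequence inserts of recurring size and test the purified proteins, since some enriched clones don't detectably bind. I'll commit to eight rounds, going further if the control demands it.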